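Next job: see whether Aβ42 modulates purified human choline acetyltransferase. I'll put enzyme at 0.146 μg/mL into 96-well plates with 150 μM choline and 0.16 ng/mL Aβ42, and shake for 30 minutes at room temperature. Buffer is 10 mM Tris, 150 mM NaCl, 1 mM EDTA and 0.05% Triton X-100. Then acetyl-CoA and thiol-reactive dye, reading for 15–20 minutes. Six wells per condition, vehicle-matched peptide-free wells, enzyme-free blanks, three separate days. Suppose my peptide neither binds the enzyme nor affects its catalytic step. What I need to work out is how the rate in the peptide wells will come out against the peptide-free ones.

The obvious expectation is equal rates, since a peptide that neither binds the enzyme nor alters catalysis leaves coenzyme A release unchanged.

What could undo that is a carrier effect. The enzyme is only about 2 nM and spends 30 minutes shaking in plastic, so added protein might protect it from loss to the walls or the air interface and look like an activator. That would need enough peptide to compete for those surfaces. At 0.16 ng/mL, Aβ42 is roughly 35 pM, and about a thousandth of the enzyme's own mass. A 100 μL well would hold just 16 pg, whereas coating it takes roughly tens of nanograms or more. Every well also contains about 500 μg/mL Triton, some three million times the peptide's mass, which already suppresses adsorption. The peptide adds no meaningful protection.

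The obvious expectation holds. Blank-subtracted rates with Aβ42 should be about 100% of the vehicle rates on all three days, differing only by ordinary well-to-well scatter.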